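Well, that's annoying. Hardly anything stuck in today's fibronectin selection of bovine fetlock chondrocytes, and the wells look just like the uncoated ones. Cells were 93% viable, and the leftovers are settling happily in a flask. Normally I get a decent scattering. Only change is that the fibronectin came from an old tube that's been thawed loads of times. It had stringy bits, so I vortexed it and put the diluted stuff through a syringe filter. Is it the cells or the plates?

It's almost certainly the plates. Cells that are 93% viable and settling in a flask are probably fine, and coated wells that match uncoated ones suggest very little fibronectin went down. The stringy bits were most likely fibronectin that had aggregated with repeated thawing. Vortexing makes that worse, and the filter would have removed the aggregates and may have adsorbed much of the dilute protein that remained.

Bin that tube and use a fresh one. Thaw it undisturbed, mix by gentle inversion and dilute to 10 µg/mL in sterile PBS with calcium and magnesium, without vortexing or filtering. Coat with 1 mL per six-well plate well overnight at 4°C, or for one to two hours at 37°C if you're in a hurry, and aspirate just before seeding. Split the remaining stock into single-use aliquots.

You can probably rescue today's prep. If you have good fibronectin to hand, coat now, collect the cells still floating in the flask, wash them into serum-free medium and repeat your usual 20 minute adhesion. The fastest stickers may already be on the plastic, so expect a lower yield. Otherwise, let the flask grow for a day or two, lift gently with Accutase and select then. Label those as selected after culture, since time on plastic changes integrin expression and makes the selection less discriminating. For a strict comparison with earlier preps, start from another fetlock, and hold off digesting until the new plates are ready.

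To confirm the cause, run the same suspension on fresh fibronectin, the old filtered solution if any is left, and an uncoated well. Attachment only on the fresh coating settles it. In the unlikely event that fresh fibronectin fails too, check that the adhesion medium is warm and free of EDTA, and give the cells 30 to 60 minutes to recover from digestion in suspension, since the flask has serum and hours in which to hide a temporary loss of adhesion.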